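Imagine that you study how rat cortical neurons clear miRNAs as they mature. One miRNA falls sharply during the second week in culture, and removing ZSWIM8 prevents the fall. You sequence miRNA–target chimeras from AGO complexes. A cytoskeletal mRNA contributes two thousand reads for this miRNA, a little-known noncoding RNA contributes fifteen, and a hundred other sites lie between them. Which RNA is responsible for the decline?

You cannot tell yet, and the one with fifteen reads is still in the running. A plentiful RNA that ligates well can dominate a library while leaving the miRNA unharmed. To provoke destruction, a target usually has to grip the miRNA's 3′ end and alter AGO's conformation.

So let us look for that grip. Widen each peak about 10 bases upstream and model the duplex. Is the site in a UTR or noncoding RNA? Is the seed match perfect? Are mismatch runs after it seven or shorter? Do at least six consecutive bases pair among the miRNA's final 13? Is vertebrate phyloP above zero for both paired stretches? You need five yeses.

Now calculate hybridization energy using the miRNA's 3′ region by itself, and take the three most negative scorers. Silence each with two CRISPR interference guides, watching for the miRNA to climb without its passenger, then delete promising sites to confirm.

This has not worked equally well for everyone, so see how your ranking treats a known pair, such as Cyrano and miR-7.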